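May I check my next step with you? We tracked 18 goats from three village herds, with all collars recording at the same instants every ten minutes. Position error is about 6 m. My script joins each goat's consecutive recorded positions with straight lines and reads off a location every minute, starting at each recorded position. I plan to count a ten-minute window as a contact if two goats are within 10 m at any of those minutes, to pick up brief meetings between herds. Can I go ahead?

Yes, you can. Filling in tracks can lower contact rates among herd-mates when each animal's fitted path departs from its fixes, nudging companions beyond the threshold. Your lines pass through the fixes, and those fixes are simultaneous and lie on your minute grid. Every observed contact therefore survives, and the intervening minutes can only add positive windows. You do not need to search for erased contacts.

Calculate the distance between each pair at every minute. Assign the minutes to non-overlapping ten-minute windows, each containing one original fix time, and score a window once if its smallest distance is 10 m or less. Divide the number of positive windows by the days on which both goats were tracked. Then summarise rates within and between herds, and map where different herds meet.

Describe the additional meetings as estimates, since goats do not walk in perfectly straight lines and the fixes contain error. Running the same script at 5 and 15 m will show how much the network depends on your chosen distance.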